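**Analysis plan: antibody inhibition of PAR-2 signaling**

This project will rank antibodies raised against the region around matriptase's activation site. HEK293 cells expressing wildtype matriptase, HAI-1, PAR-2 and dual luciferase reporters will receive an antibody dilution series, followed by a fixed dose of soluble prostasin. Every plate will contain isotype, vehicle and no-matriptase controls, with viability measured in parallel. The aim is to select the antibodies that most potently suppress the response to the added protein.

**Suitability of the stimulus.** Soluble prostasin can understate the function of matriptase mutants that cannot be cleaved, and such constructs call for coexpression of active, anchored prostasin. This project uses only wildtype matriptase and asks about its response to added protein. Stimulation will therefore proceed as designed, retaining control over dose and timing.

**Calculation.** Each well will be expressed as firefly/Renilla. Percent inhibition will equal 100 × (C − A)/(C − B), where A is the ratio with test antibody and prostasin, C is the ratio with isotype and prostasin, and B is the ratio with isotype and vehicle. Plates will qualify only if C clearly exceeds both B and the stimulated no-matriptase control.

**Ranking.** We will fit four-parameter logistic curves for each independent transfection and summarize half-maximal concentrations and maximal inhibition with confidence intervals. Concentrations that reduce viability will be excluded.

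**Interpretation.** A reproducible, dose-dependent decrease will count as inhibition of the response to soluble prostasin. The ranking will make no claim about which molecular step an antibody blocks.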